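How much can a barely noticeable detail of shape matter, my dear student? In a computer model of a shaken flask, a faint crease between base and wall depresses the wave by many times the wall's displacement. It even adds a false shoulder, probably by upsetting the liquid that crosses it.

Or take the probes used to indent cell nuclei. Pyramids and sharpened cylinders give similar tension signals at the nuclear envelope going in, but only pyramids raise the signal again coming out, probably by stressing the cell a second time. Through different mechanisms, seemingly interchangeable boundaries give very different results.

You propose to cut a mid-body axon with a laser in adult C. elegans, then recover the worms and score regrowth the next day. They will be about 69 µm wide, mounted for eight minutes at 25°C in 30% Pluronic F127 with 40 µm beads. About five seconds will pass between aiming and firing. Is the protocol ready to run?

It treats one contact dimension as close enough, just where motion may be most sensitive to it. Your bead diameter is like the crease or the tip, a small specification that determines the forces at a surface. In your case the force is friction against glass, and the fix is a different spacing. Without enough friction, the axon may leave the target before you fire, and tomorrow an uncut axon could pass for a regenerated one.

I would change the mount first. Your beads may only reduce travel from about 120 µm per five seconds to about 24 µm. To approach 1–2 µm, use 30 µm beads, pressing the adults to a little under half their diameter. They generally recover well from eight minutes of this, though subtle neuronal effects are untested. The degree of restraint isn't consistent across labs, so time-lapse several worms and confirm that the axon stays on target through your aiming delay.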